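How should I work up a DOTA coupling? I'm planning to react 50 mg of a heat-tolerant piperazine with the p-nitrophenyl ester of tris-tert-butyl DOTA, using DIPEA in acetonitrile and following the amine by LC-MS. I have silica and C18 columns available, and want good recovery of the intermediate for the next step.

Best answer: With a many-armed reagent, it's fair to ask whether the other arms could leave your product scattered across several peaks. Unprotected DOTA-p-nitrophenyl ester can do this, giving conjugate with one to three extra nitrophenyl groups. Those mixtures are stirred at 70 °C for about 3 hours to recover the product before HPLC.

The extra groups presumably sit on free carboxylic acids, though, and your reagent has none. Its three other arms are tert-butyl esters, so the adducts aren't expected.

Use an ordinary workup, with no heating stage. When the amine is consumed, evaporate, purify on C18, and pool and dry the clean fractions of protected conjugate.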